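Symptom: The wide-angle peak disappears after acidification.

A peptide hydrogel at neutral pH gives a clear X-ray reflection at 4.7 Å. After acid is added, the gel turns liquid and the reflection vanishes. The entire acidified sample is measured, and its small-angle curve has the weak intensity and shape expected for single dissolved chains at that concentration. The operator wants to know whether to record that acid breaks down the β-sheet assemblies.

Diagnosis: The assemblies have dissolved. A missing 4.7–4.8 Å reflection can mislead when fibrils remain, because differently packed β-sheets may lack it and instead give a peak near 6 Å, possibly from sheet stacking. Here, however, the small-angle curve shows that the peptide is present as single chains. There is no fibril lattice whose packing could hide the reflection, so the ordinary reading holds.

Action: Record that acidification disassembles the β-sheet fibrils, and cite the small-angle curve together with the lost peak. No investigation of alternative packing is needed.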